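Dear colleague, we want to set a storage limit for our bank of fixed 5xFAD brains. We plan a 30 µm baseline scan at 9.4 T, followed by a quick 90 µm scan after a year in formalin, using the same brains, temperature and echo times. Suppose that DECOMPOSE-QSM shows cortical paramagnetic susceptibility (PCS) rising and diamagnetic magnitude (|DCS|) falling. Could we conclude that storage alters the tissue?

Dear colleague, variation between animals needn't trouble you, as each brain is its own control.

Your second measurement, however, has a coarser grain than your first. When fine structure is merged before a calculation assigns it to competing sources, the assignment can change although the specimen has not.

Your cortex contains mainly diamagnetic plaques, most of them smaller than a follow-up voxel. The later scan will tilt paramagnetic, and you might discard sound brains in the belief that formalin had changed their iron or degraded their amyloid.

Indeed, the outcome you describe is just what identical fixed amyloid cortex gives on passing from 30 to 90 µm: PCS goes up as |DCS| goes down, instead of both fading. This probably reflects plaque dilution and insufficient sampling of the surrounding fields. Storage might have an effect as well, but that comparison couldn't isolate it.

I would repeat the 30 µm scan at one year. Otherwise, keep the baseline complex data, crop k-space to 90 µm at the original field of view, and process it afresh through unwrapping, background removal, per-echo inversion and decomposition. Keep kernels the same physical size, and don't substitute averaged baseline maps. Base your storage limit on whatever change remains between the two 90 µm reconstructions.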